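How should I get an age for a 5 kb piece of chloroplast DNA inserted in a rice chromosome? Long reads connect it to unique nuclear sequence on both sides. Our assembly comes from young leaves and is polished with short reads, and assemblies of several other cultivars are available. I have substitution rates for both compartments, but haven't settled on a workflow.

A false join would be the first concern for most readers, but your connecting reads dispose of it.

What remains is that you need exact bases from a sequence whose near-duplicate floods the library. A consensus built under those conditions may take on the duplicate's bases even when its position is right. Leaves carry many chloroplast genomes per nucleus, so your insertion could look too chloroplast-like, and hence too young.

Mitochondrial insertions in pig assemblies can apparently be overwritten like this, going from about 90% to 98% identity and appearing roughly fivefold too young. The cause is inferred, and I'd treat the extension to rice as something to test.

Start by locating the same insertion, through its flanks, in independently built assemblies. Align all copies to one chloroplast genome and compare identity, not merely presence. They should be almost equal. If yours is several points higher, make a new consensus from only the raw long reads anchored in the flanks. Apply your rates once the sequence is corroborated, and report a range.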